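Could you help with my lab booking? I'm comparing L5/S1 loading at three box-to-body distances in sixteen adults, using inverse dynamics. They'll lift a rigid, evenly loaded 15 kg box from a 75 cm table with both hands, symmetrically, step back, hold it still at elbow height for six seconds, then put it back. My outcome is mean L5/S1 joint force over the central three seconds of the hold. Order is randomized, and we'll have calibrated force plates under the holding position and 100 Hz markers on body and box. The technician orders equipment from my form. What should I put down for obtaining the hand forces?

Your box weighs about 147 N, so the first question is whether movement makes the hands carry appreciably more or less. Mean acceleration over your window is just the change in velocity divided by three seconds. Even a 5 cm/s change would alter the mean force by only 0.25 N. The lift and the step back fall outside that window, so their much larger accelerations don't enter.

Unequal sharing between the hands is similarly unimportant. With an evenly loaded, level box and symmetric grips, each takes close to half, and small differences leave the total unchanged. People may also squeeze the sides, but those forces oppose each other and cancel in the net load at L5/S1. Instrumented handles would tell you more about the arms than the back. Your force plates also allow a calculation from the feet upward, which needs no hand forces at all.

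What does matter is the meaning of joint force. The net force from inverse dynamics in a static hold is simply the weight of the upper body plus the box, perhaps 550 N, and it will be essentially identical at all three distances. Distance changes the moment. Moving the box out by 10 cm adds about 15 N·m before counting the arms, and back muscles acting on a 5 to 6 cm lever must supply roughly 250 to 300 N more to balance it. That extra compression appears only if your analysis includes muscle force. You may already intend this, but otherwise you risk a flat result despite a large real effect.

On the form, put: “No hand force instrumentation required; forces calculated from box weight, 73.6 N downward per hand, applied at grip positions located from the markers.” I'm very confident that is sufficient for this hold. Just specify your outcome as L5/S1 compression including the extensor force derived from the net moment, which requires no additional equipment.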